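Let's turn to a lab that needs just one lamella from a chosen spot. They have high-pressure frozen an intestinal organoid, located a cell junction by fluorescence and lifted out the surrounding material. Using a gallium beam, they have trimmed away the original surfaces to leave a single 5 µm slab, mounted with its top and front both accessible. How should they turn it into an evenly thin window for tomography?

Most people would polish the front at low current, add platinum and start thinning. Unfortunately, that still tends to give curtains, those thick and thin stripes along the beam direction. Think about what the polishing beam meets first. Trimming has left this top just as bare as a serial section's. We think its irregularities are carried down the face as grooves, so the coating grows with gaps and the thinning beam cuts unevenly.

Your rule, then, is to protect the entry surface before polishing and again before thinning. Begin with about 20 seconds of organometallic platinum onto the top. That is the step to remember. Now aim the beam straight down through the cap and polish the front, for which 1 nA is fine. Tilt back to your shallow milling angle, coat the front for about a minute, and thin with decreasing currents.

I should warn you that the support is qualitative and success has varied from lab to lab. Test it on a practice slab, and look in the cryo-TEM for a solid platinum rim with little striping behind it.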